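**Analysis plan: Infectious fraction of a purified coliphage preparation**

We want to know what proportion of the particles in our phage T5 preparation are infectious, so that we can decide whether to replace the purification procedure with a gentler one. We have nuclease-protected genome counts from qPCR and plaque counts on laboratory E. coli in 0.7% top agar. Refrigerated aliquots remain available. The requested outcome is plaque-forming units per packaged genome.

The plaque count will be validated first. An overlay of 0.5–0.75% can lower apparent titer severalfold, which would lower our ratio by the same factor and make a sound preparation look damaged.

1. We will retiter in 0.3% ordinary agar on a 1.5% base. We will not use agarose, which at equal dilution can lose counts and give plaques half as broad or smaller.
2. The same dilution series will also go into 0.2% and 0.5% agar, with duplicates in each of three independent assays. Cells, overlay volume and incubation will be matched. Evidence for the effect is limited, so no borrowed correction factor will be applied to the old counts.
3. We will compute titer as plaques ÷ (mL plated × dilution) and accept the 0.3% value if log titers have leveled off there. If they are still climbing at 0.2%, we will report recovery as unresolved.
4. We will divide the accepted titer by packaged genomes per mL and state the overlay recipe.

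Even a plateau may miss infectious particles, so a low ratio alone will not establish purification damage.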